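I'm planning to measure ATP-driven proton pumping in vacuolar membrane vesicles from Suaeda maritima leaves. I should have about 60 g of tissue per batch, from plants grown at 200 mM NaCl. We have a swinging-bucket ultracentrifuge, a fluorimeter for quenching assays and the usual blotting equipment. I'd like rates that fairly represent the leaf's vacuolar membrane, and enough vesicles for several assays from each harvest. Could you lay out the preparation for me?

Most people would first layer microsomes over 22% sucrose and collect the band on top. Try that on one aliquot before committing a harvest. The step holds back only material lighter than about 1.09 g/mL, and in shoots of a relative, Salicornia bigelovii, tonoplast bands at an estimated 1.12 g/mL (26–31% sucrose) on overnight gradients. That hasn't been established for Suaeda, but if yours is similar, you could get a respectable quench while discarding much of the membrane.

1. Measure leaf sap osmolality and match your homogenization buffer to it with sucrose. Grind cold, clear the debris and pellet microsomes at 100,000 × g. Leave out carbonate washes and urea, since pumping requires sealed, active vesicles.
2. Resuspend in a light buffer and run an aliquot over 22% sucrose at your usual settings.
3. Save the upper band, the layer below and the resuspended pellet, recording each volume.
4. Blot the same percentage of each for V-ATPase (tonoplast), plasma membrane H⁺-ATPase and PsbA (thylakoids). The loading matters most here. Equal protein tells you which sample is richest in a marker, whereas equal proportions tell you where most of it went.
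5. If the upper band holds most of the V-ATPase and little of the other markers, adopt the step for your pumping assays.
6. Otherwise, layer fresh microsomes on a continuous 20–45% sucrose gradient and spin at 100,000 × g for 14 hours at 4°C. Collect twelve 2 mL fractions, read their densities by refractometry and blot equal volumes for the same three markers. Divide each V-ATPase signal by the sum to find its share, then pool the peak fractions and use that tonoplast-enriched pool in the fluorimeter.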